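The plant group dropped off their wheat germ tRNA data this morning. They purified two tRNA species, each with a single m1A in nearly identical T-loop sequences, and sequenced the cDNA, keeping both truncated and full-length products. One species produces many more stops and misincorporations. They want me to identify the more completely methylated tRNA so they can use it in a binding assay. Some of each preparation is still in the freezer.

I could simply pick the stronger signal, but that signal is occupancy multiplied by the chance of detection. Whenever the polymerase puts T opposite m1A, I count a modified tRNA as unmodified. Near-identical loops don't assure me that this happens equally in both species, so the quieter one might be just as methylated, or more so. Short synthetic copies of the loops wouldn't reassure me either, since their calibration might not carry over to whole tRNAs.

The evidence I know for this is limited and comes from rRNA, so I need to check these molecules directly. Until then, the background-corrected signals are only lower bounds, and even that assumes unbiased cDNA recovery.

Fortunately, the species are already separated and have one site apiece. I'll digest some of each frozen preparation and quantify nucleosides by LC-MS with an isotope-labelled internal standard. Occupancy will be (m1A/A) times that tRNA's adenosine count. I'll recommend one only if the difference stands clear of the roughly 10% error. Dividing signal by occupancy will also show whether sequencing detected them equally.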